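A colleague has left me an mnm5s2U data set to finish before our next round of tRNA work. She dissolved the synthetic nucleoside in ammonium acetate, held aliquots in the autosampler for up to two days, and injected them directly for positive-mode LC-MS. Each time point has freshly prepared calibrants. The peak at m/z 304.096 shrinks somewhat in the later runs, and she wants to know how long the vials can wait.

I'll convert each area to concentration using that time point's fresh curve, which accounts for instrument drift, and divide by the starting concentration. Free mnm5s2U can undercount the total when Benzonase, venom phosphodiesterase I and alkaline phosphatase release it from RNA, since some emerges as a dinucleotide or a product 154 Da heavier. These vials held synthetic nucleoside and underwent no digestion, so ordinary calibration is right. I'll plot the percentage remaining against time and set the holding limit before it leaves our usual tolerance.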